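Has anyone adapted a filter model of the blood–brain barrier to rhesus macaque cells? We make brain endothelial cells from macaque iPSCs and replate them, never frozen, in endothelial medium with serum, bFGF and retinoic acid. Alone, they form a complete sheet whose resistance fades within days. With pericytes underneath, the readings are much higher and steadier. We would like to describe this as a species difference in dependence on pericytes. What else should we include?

Include a monoculture that was protected during replating. Human iPSC-derived brain endothelial cells seeded without ROCK inhibitor can reach only about half their attainable resistance and fade early, despite looking confluent. Pericytes can make up that deficit. Your apparent species difference could therefore come from handling.

The evidence is limited even in human cells, so check it directly in macaque cells:

1. Divide one fresh harvest between medium with 10 µM Y-27632 and medium without it, and seed collagen IV/fibronectin-coated filters.
2. After 24 hours, replace the medium above and below with drug-free endothelial medium.
3. Then transfer half of each set into wells containing pericytes, starting near one pericyte per five endothelial cells.
4. Follow duplicate filters daily for seven days across three or more differentiations. Subtract the blank resistance and multiply by membrane area.

If the inhibitor alone matches coculture and pericytes add nothing further, they were compensating for replating. A gain on top of a strong, lasting inhibitor-treated barrier supports real tightening. A species claim also needs human cells handled identically alongside.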